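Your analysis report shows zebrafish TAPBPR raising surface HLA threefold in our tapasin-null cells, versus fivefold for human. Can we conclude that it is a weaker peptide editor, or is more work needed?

More work is needed. For now, you can say that zebrafish TAPBPR restores less surface HLA in these cells, provided the gap holds across independent experiments. With its native transmembrane domain and tail, even the editing-defective human TN6 mutant can rescue HLA-A*02:01 when overexpressed, probably by chaperoning nascent molecules.

The likeliest alternatives are different expression, weaker binding to human HLA, and poor stability at 37°C, since zebrafish live at around 28°C. I'd first titrate identically tagged constructs in three independent transfections and compare rescue at matched protein levels by blot. If the gap closes, abundance explains it. If it persists, compare HLA binding by co-immunoprecipitation in digitonin, and repeat the rescue at 30°C. Include empty vector at each temperature, because cooling itself raises surface HLA.

For a closer proxy for editing, fuse each luminal domain to the HLA-G transmembrane domain and confirm surface expression. Check that the human chimera rescues your allotype and its TN6 version doesn't. Weak zebrafish rescue would still be inconclusive, since an active editor might trap HLA inside the cell.

To test editing directly, follow fluorescent peptide exchange on purified HLA by polarisation. Start with about 50 nM loaded HLA, excess unlabelled competitor and 0.01 to 3 µM of each TAPBPR at 25°C, alongside a control without TAPBPR. Needing more zebrafish protein to reach the same maximum rate suggests weaker binding, whereas a lower rate at saturation supports weaker catalysis.

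Even then, the conclusion applies only to that HLA allotype. Calling it a weaker editor generally would require testing it on zebrafish MHC class I too.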